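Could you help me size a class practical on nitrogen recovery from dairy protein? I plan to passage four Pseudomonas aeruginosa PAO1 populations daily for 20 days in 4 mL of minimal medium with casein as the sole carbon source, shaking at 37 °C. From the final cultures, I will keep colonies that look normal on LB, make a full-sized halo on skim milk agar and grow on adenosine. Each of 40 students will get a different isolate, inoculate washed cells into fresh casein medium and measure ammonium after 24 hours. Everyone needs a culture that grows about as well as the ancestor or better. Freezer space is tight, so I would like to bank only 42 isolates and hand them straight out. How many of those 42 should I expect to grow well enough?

The main threat after passage on casein is protease-deficient cheats, especially lasR mutants, which thrive on their neighbours' enzymes but struggle alone. The halo and adenosine tests together should remove these. Secretion mutants should fail the halo test, auxotrophs should fail on minimal adenosine medium, and generally sick clones should show on LB.

That suggests nearly all 42 will grow, but clearing casein is only the first step in feeding on it. The fragments must be trimmed by further peptidases, imported and catabolised. A halo demonstrates none of this, LB supplies predigested nutrients, and adenosine enters by another route. A clone that came to rely on neighbours for peptide trimming or released metabolites could pass every screen yet grow poorly alone. Daily selection on casein does not exclude this risk, because the neighbours were always present.

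Washing also removes the protease, peptides and quorum signals that accompanied each transfer. The ancestor would face the same handicap, but an isolate adapted to that carryover might restart more slowly, which matters at 24 hours.

The margin is only 42 − 40 = 2 isolates. Even 90% success gives 42 × 0.9 ≈ 38. Moreover, isolates from four populations will often be close relatives, so one dependent lineage could affect much of a population's share, 42/4 ≈ 10 tubes.

Most of the 42 will probably grow well enough, but the plate screens support no dependable number, and 40 cannot be assumed. The best plan is to test about 60 candidates before banking, each alone as washed cells under the exact class conditions beside the ancestor, and freeze 42 that match or exceed its 24-hour growth, screening more if needed. This takes no extra freezer space and makes 40 successful cultures likely. Both preparation and class require biosafety level 2 containment.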